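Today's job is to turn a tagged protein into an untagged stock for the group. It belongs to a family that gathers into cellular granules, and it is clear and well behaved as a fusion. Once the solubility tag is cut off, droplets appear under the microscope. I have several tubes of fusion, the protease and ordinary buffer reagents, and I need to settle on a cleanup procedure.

I should screen arginine within an hour of droplets appearing, testing 0, 50, 100, 250, 500 and 750 mM, pH-adjusted, beside salt and glycerol. Some condensates, such as those of yeast Edc3 and Pat1, withstand both of those and form at submicromolar concentrations, so salting, diluting and spinning could throw my protein away. Arginine dissolves them, but waiting a day raises the dose required. My protein may differ, so I'll compare spun and unspun samples on a gel, choose the lowest dose giving almost full recovery, and maintain it throughout cleanup.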